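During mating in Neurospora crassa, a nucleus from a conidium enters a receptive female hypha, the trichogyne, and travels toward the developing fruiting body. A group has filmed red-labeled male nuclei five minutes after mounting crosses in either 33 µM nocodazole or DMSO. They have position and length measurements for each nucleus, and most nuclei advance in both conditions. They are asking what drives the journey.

An advancing nucleus has two possible explanations here. Either it moves without microtubules, or it uses microtubules that the drug left behind. Positions alone cannot distinguish these, so the experiment must establish that the tracks are gone.

Their loss depends on dose, exposure time and cell type. With exposure fixed at five minutes, dose is the variable to adjust, and the range must be wide. In Podospora anserina, immediate depolymerization takes about 350 µM, seven times a usual yeast dose, and bundles persist at half that. The cause is unknown, the evidence is limited and laboratories disagree, so Neurospora needs its own check. The procedure follows from these constraints.

1. Choose a stock that can reach the top dose. Because DMSO (%) = 100 × final concentration/stock concentration, 350 µM from 10 mM means 3.5%. A 10 mg/mL (33 mM) stock, warmed gently to dissolve, gives about 1.1%.

2. Use 10.5 µL of that stock per mL of final mounting medium for the top dose. Dilute freshly, inspect for crystals, and equalize DMSO in all samples.

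3. Mount females expressing fluorescent tubulin in an approximately doubling series from 30 to 350 µM. Select the lowest concentration that removes bundles within five minutes. Examine trichogynes themselves, since their bundles may be thicker than those of vegetative hyphae, and remember that the tag may change sensitivity.

4. Repeat the cross at that concentration, recording green tubulin and red nuclei together. Movement indicates independence only where bundles are absent.

5. Measure the fraction of nuclei migrating, leading-edge speed and maximum nuclear length across entire movies, because a normal pause at a septum can resemble arrest.

6. Arrest also has two explanations, track loss and toxicity. Test for recovery after washout, see whether leading edges follow bundles in untreated cells, and examine actin in a separate experiment.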